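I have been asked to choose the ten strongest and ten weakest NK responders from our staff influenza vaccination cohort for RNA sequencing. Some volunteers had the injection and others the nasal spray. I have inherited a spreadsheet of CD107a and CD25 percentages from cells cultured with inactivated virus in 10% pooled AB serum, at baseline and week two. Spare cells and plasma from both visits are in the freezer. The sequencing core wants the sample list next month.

I could sort by the change in those columns, but I might mostly be ranking noise. Anti-influenza IgG in the pool supports both markers before vaccination, so they hardly shift while serum stays fixed. CD25 won't stand in for T cell help either, because it needs IgG and type I interferon, with no detectable IL-2 requirement.

Since we are sequencing cells, I should rank on cellular change. That means measuring IFN-γ, which needs IL-2 and persists without IgG.

1. I'll split one tested serum lot, run half through protein G Sepharose, sterile-filter it and look for a 95–98% fall by influenza ELISA.
2. I'll thaw each person's visits together and rest them for 4–6 hours without cytokines.
3. I'll culture 200,000 cells per well for 18 hours in 10% intact or depleted serum, with and without antigen. Anti-CD107a goes in immediately, and monensin and brefeldin A at hour 15. Weak pilot responses call for 12.5 pg/ml IL-12 plus 10 ng/ml IL-18, with cytokine-only controls.
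4. After subtracting matched controls, I'll score week-two minus baseline IFN-γ in depleted serum. Intact minus depleted estimates IgG's contribution.
5. I'll rank within cytomegalovirus serostatus and vaccine type, and inspect CD57 subsets. Otherwise my weak group could simply collect seropositive people. Their boost appears with 5 ng/ml IL-12 plus 50 ng/ml IL-18, so I'll add those wells.
6. I'll score antibody effects separately as CD107a with post- minus pre-vaccination plasma, using the same baseline cells and split antigen for six hours. A rise is plausible after injection, but I don't expect one after the spray. I'll see whether it holds with whole inactivated virus or 18-hour cultures.

Findings vary between labs, and the plasma effect can reverse. Before sending any list, I'll check its direction here and confirm that depletion reduces CD107a and CD25 but spares IFN-γ, while anti-IL-2 reduces IFN-γ against an isotype control.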